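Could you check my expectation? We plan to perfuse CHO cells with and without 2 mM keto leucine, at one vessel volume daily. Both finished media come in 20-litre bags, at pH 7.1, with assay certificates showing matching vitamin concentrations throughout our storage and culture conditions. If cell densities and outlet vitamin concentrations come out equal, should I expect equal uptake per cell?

Your additive spends days among other ingredients, and mixtures can keep reacting, leaving less of something than you put in. RNA likewise fragments while worms are slowly digested for extraction, probably because their nucleases are still active.

In CHO medium, keto isoleucine can deplete riboflavin before any cells arrive, and keto leucine reportedly hastens its breakdown too. The missing vitamin is then credited to the cells.

That error requires the two media to deliver different amounts, however, and your certificates show that they match for the whole period of use. So yes, expect equal uptake. Calculate it as usual, multiplying the perfusion rate by the inlet-minus-outlet concentration and dividing by viable cell density.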